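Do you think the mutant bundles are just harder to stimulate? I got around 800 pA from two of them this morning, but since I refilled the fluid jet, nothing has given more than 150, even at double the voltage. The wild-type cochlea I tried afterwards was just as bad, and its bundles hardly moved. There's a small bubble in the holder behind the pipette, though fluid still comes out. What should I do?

No, the bubble is the likely culprit, since the trouble began with the refill and wild-type bundles hardly move either. Air compresses and absorbs the fast pressure pulses, even though fluid still comes out.

1. Turn the drive back to this morning's setting so the restored jet doesn't destroy a bundle.
2. Remove the pipette and refill the holder slowly with degassed, room-temperature solution, holding the outlet upward and tapping out all the air. Fit a fully filled pipette, joining liquid to liquid.
3. Test on debris or a spare bundle before patching. You want brisk movement in both directions, with no steady flow at rest.
4. If it is still weak, reseat or replace the seal, especially if the bubble returns, then try a fresh pipette in case of a partial clog.
5. If that fails, check the piezo leads and driver output, and look for solution spilled on the contacts with the power off.

Confirm a normal current in a wild-type cell before returning to the mutants, using an area you haven't stimulated. If movement recovers but currents don't, take a fresh cochlea. Exclude the recordings made since the refill from your genotype comparison.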